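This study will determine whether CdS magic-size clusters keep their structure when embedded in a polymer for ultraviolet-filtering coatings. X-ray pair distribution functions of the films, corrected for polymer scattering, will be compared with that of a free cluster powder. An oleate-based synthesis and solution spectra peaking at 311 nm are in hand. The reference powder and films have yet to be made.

Clusters for both will be synthesized with phenylacetate, because purifying oleate clusters can generate quantum dots and give the reference spurious long-range order. Temperature will be controlled and logged through drying, storage and scattering, since even powders can switch to the 322 nm isomer at 50 °C and back at 15 °C, mimicking a polymer effect. As findings differ among laboratories, absorption will be checked before and after workup and after scattering. References showing a shifted peak, new longer-wavelength absorption or sharp correlations beyond 10–20 Å will be remade.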